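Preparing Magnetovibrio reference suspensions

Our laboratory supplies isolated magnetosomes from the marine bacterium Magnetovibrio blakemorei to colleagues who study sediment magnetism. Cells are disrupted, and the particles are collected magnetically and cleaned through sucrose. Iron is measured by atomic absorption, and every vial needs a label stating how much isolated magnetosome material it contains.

1. Count cells before and after disruption with a permeant DNA stain, because intact cells can survive magnetic washing and 60% sucrose.
2. Repeat disruption if lysis is incomplete. If magnetite is 25–45% of cellular iron, 90% lysis can inflate the label by roughly 25–45%, making poorer extractions look richer. These are estimates, and this species may differ.
3. Inspect many low-magnification electron microscopy fields, since these reveal what actually carried over. Disrupt and purify again if you find cells.
4. Assay iron last, when it represents released particles.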